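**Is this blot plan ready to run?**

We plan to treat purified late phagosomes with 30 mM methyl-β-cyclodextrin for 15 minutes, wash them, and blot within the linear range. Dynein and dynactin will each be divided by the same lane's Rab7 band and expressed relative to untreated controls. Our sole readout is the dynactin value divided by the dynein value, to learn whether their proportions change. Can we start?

**Best answer.** Unequal antibody affinities won't matter, because each protein is compared with its own control. What catches my eye is a reference that treatment can deplete. Such references distort results, much as unequal fading of two fluorescence signals skews a calcium ratio.

Cholesterol extraction can halve phagosomal Rab7 and flotillin while dynein remains bound, though less clustered, and transport fails. Dynein over Rab7 then doubles falsely. This isn't seen consistently across labs, so claims about motor amount need a per-bead check.

But the distortion matters only if the reference survives into the final number, and yours cancels. If Rab7 halves, both intermediate values double and their quotient is untouched. Run it as planned, and report the change in dynactin relative to dynein.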